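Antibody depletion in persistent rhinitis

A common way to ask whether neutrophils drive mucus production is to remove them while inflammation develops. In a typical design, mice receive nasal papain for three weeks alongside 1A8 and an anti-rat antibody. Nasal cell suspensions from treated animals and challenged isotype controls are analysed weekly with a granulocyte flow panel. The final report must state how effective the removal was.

Give Siglec-F+ and Siglec-F− neutrophils their own results at every harvest. Sustained treatment may hold down the positive subset while much of the negative subset persists, so a combined figure leaves unclear whose role was tested.

Identify tissue neutrophils by CD11b and intracellular Ly6G, separate them by Siglec-F, and count each group. Percentage loss equals 100 × (1 − mean treated count / mean control count that week). Unaltered mucus production cannot rule out a surviving subset.

This bias is not well established and findings vary, so measure its direction and size in each new model.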